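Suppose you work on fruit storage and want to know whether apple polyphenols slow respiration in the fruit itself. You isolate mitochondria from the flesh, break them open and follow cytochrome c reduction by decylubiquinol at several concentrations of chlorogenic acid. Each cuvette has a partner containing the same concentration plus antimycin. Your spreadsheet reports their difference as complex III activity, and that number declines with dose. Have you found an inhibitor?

You cannot tell yet, because a difference can shrink from either end. A redox-active compound may move electrons outside the enzyme, and that route may run faster once antimycin stops the enzyme from competing for substrate. Even your matched partner cuvette then subtracts too much. So draw three curves on one scale: the total rate, the antimycin rate and their difference. Compare each with vehicle, using confidence intervals. A falling total over a steady background supports inhibition. A steady total over a climbing background suggests nonspecific electron transfer, and leaves inhibition unproven.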